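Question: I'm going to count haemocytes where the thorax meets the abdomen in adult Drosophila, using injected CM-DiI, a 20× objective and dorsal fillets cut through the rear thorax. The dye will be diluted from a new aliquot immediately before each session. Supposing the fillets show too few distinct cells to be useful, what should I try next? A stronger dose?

Best answer: Most people would blame stale dye, but your fresh aliquots make that unlikely.

Notice instead that your cut runs through tissue bordering the cells you want. Injured tissue can acquire a stain that it would otherwise leave to the targets, drowning them in background. More stain may only brighten both.

Your fillet severs flight muscle, so a sparse count could mean concealed cells, and you might wrongly give up on a well-populated site. In flies, this is only a suspicion.

In mosquitoes it is established: dissected flight muscle absorbs CM-DiI and obscures haemocytes in the thorax and first abdominal segment, so these are counted through the uncut cuticle. Try that next. Chill a labelled fly, hold it dorsal side up with its wings aside, and count a defined patch. Then fillet that same fly and recount, repeating over several animals. If masking is responsible, counts should fall as fibres light up, and you should do your real counting on whole flies.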